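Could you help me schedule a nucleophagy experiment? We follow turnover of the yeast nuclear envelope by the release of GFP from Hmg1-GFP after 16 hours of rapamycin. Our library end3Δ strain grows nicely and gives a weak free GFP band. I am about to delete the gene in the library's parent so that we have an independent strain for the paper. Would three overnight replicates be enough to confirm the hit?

Expect the remake to lose too many cells overnight for any number of replicates to help. An end3 null should be sick, so your stock has probably acquired a suppressor that the parent lacks.

Plate the stock, parent and new deletions at 25 °C and 37 °C. If heat stops only the new deletions, let them guide the design. There is no dependable figure for their death rate, so stain them at zero, three and 16 hours of treatment. Keep your schedule only if they stay alive.

Meanwhile, build a TIR1 strain with auxin degrons on End3 and Pan1. Pretreat for 90 minutes with 250 µM auxin, verify protein loss, then give 200 ng/mL rapamycin. Run vehicle and no-degron auxin controls. Read early, since depletion may also kill overnight, by scoring the percentage of Atg11 puncta with receptor at zero and three hours. That readout comes from Atg40, so validate it for Atg39 in wild type.

Test actual degradation in a gentler mutant such as myo5Δ, and check bulk autophagy with GFP-Atg8.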